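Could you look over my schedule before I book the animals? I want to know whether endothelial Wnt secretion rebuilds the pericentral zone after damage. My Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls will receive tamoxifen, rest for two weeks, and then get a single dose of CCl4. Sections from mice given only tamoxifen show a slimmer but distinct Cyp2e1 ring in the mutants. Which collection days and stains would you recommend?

Move the tamoxifen to after the CCl4. With two weeks of prior deletion, your mutants will probably resemble vehicle-treated mutants, leaving nothing to rebuild. That Cyp2e1 ring does not establish susceptibility, since the outermost positive layers survive even in normal livers.

Inject CCl4 on day 0 and follow it with tamoxifen on three consecutive days in both genotypes. Add matching groups without CCl4 to show what deletion does alone.

Bleed on day 2 and require similar ALT/AST increases. Support this with histology and F4/80 staining on days 3–5. If the starting damage differs, you cannot attribute later differences solely to repair.

Stain glutamine synthetase, Cyp2e1 and E-cadherin around days 5, 7 and 15. Controls should be nearly restored by day 7. E-cadherin normally spreads toward the vein on days 2–5, so count only persistent spread as a defect.

Protection by prior deletion rests on limited evidence, which you can check in a small pilot with an earlier bleed. Measure injury afresh in any other line, because some zonation mutants remain partly or fully susceptible.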